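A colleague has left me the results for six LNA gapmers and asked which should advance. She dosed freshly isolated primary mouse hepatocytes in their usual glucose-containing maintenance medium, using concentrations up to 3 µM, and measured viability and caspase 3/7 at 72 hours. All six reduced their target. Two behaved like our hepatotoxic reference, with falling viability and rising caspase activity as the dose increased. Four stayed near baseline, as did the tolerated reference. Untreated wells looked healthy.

A hasty review could reject the four negatives just because the medium contained glucose, and waste a cell preparation on repeating them. That worry belongs to hepatoma lines such as Huh-7. They get enough ATP from glycolysis to withstand mitochondrial injury, so a hepatotoxic gapmer can look mild. With those cells, I would dose for two to five days in glucose-free medium containing 10 mM galactose, 10% FBS and 9 mM added CaCl₂.

These, however, are fresh primary hepatocytes. They already rely on oxidative metabolism, so I expect little from changing the sugar. The response to our toxic reference also shows that they can report injury as cultured.

I will analyze the plates as usual, subtracting background, dividing by the oligo-free wells and setting thresholds from the two references. The two candidates with concentration-dependent toxicity get set aside, and the other four advance. My summary will say that they showed no toxicity over the tested range, and that animal work must still address effects these cultures can miss, including immune-mediated injury.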